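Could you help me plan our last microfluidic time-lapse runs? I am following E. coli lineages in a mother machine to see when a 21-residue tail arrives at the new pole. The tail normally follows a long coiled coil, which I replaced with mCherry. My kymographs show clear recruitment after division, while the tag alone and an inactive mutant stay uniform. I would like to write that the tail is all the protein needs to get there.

Hold that claim until you have changed the tag. Although called monomeric, mCherry may pair your tails as the coiled coil could have, and your controls would look just as clean. The evidence is thin, so test it directly. Load strains carrying the tail on monomeric superfolder GFP (V206K) and on two dimerizing versions (V206A and N149Y), plus each tag alone. Keep linkers and protein levels matched, then compare the fraction of cells showing recruitment. If V206K is recruited, no added dimerizer is needed. If only the dimerizing fusions are, write "sufficient when dimerized."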